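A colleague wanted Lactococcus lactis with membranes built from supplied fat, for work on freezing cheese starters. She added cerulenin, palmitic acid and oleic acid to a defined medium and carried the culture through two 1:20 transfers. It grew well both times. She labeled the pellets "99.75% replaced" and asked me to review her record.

That percentage was calculated, and these cells can make their own fatty acids. Dilution counts inherited chains while ignoring any made despite the inhibitor. In Bacillus subtilis, clearance and adaptation can need five to eight transfers, although evidence is limited and Lactococcus may differ. She should analyze fatty acid methyl esters by GC/MS at every transfer, stopping when native chains meet her tolerance. A parallel culture with cerulenin but no fatty acids must fail to grow. Her existing labels should state two transfers and an unknown native content.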